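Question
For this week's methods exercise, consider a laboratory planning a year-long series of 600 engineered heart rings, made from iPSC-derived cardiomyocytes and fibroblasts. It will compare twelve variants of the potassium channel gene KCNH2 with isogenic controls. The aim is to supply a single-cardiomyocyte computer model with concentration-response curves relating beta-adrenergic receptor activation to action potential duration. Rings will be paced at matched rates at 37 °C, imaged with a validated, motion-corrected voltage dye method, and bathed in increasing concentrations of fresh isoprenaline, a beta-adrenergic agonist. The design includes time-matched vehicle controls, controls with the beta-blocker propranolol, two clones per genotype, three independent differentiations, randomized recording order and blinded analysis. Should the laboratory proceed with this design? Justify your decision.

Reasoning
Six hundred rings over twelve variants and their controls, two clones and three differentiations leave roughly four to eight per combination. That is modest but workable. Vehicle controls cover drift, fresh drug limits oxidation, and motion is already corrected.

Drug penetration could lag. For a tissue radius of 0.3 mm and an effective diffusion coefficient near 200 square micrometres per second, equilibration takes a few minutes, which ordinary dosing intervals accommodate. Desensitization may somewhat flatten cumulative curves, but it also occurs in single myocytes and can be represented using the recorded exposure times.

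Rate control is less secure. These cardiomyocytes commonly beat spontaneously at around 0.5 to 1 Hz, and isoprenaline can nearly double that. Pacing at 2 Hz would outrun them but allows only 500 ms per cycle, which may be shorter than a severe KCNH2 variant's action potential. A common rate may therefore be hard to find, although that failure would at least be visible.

There is room to choose a rate between those extremes, and confirming one-to-one capture in each trace is part of ordinary analysis.

The remaining question is whether the curve describes what the model needs. The stated aim is to relate beta-adrenergic receptor activation to action potential duration in a single cardiomyocyte. Bath isoprenaline activates those receptors directly at a known concentration, and the voltage dye reports the required output. The rings lack sympathetic nerves, which would matter for a claim about how nerve activity triggers arrhythmia, but this model begins at the receptor.

Fibroblasts also see the drug and add some electrical load. Over minutes, however, the response should be dominated by phosphorylation of the myocytes' own calcium and potassium channels, and variants and isogenic controls share the same tissue construction. The ring is therefore a reasonable source for a representative myocyte's curve. Propranolol checks that the effect runs through beta receptors, while two clones and three differentiations guard against a peculiar line or batch. Randomized order and blinding protect the measurements over the year.

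The laboratory should proceed as designed, confirming pacing capture at each concentration as it normally would. The experiment matches the model's input and output and can be expected to give usable curves.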